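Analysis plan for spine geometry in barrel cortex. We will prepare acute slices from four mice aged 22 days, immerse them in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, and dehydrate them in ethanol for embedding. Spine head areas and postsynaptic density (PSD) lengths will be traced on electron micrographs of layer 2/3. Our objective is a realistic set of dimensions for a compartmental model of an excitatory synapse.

Tracings taken at face value could give the model heads with barely over half their proper volume, although the PSDs would be about right. Uniform enlargement would repair the heads but overstate PSD area by roughly half. We will therefore calibrate the two independently.

Part of each animal's tissue will be high-pressure frozen within minutes of dissection and freeze-substituted, with layer, resin and section orientation matched. We will sample approximately 300 random profiles per condition and select the multiplier k that minimizes χ² between scaled fixed head areas and frozen ones. Under isotropic shrinkage, head diameter will be multiplied by √k and volume by k^1.5. Curved PSD lengths will be compared separately, and necks will not receive the head factor.

Pending calibration, the factors will be 1.22 for head diameter, 1.81 for head volume and 1 for PSDs. Published findings are inconsistent, so our own estimates will take precedence. We will report them by animal, reject a single head factor if the distributions fail to overlap throughout, and run the model with and without correction.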